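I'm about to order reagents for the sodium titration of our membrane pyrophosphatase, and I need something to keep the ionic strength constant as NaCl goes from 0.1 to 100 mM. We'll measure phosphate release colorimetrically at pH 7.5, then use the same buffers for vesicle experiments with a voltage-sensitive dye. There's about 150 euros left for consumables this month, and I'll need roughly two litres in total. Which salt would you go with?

I'd go with tetramethylammonium chloride. It's an established inert substitute in membrane pyrophosphatase assays and should suit both readouts. Two litres at 100 mM takes only 22 g, so a 100 g bottle is plenty and should fit your budget. It is acutely toxic and hygroscopic, so weigh it with gloves in a hood and keep it tightly capped.

Make matched buffers containing 100 mM of either salt and mix them for each point. Keep magnesium and potassium constant, typically 5 mM MgCl2 and 50 mM KCl. Potassium activates the sodium-pumping enzymes, which rules it out as the balancing salt.

If you'd prefer something less toxic, NMDG titrated with HCl is cheap and crosses membranes poorly. Choline chloride also works, but old stock degrades and it is awkward to weigh accurately.

Contaminating sodium matters most at your 0.1 mM point. Just 100 µM tetrasodium pyrophosphate adds 0.4 mM, so order the potassium salt and avoid NaOH when adjusting pH.

Before making the full volume, run phosphate standards in both end buffers, because quaternary ammonium ions can precipitate phosphomolybdate. If you see cloudiness or different slopes, dilute before colour development or switch to NMDG. Check the dye in both too, using a potassium and valinomycin diffusion potential.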